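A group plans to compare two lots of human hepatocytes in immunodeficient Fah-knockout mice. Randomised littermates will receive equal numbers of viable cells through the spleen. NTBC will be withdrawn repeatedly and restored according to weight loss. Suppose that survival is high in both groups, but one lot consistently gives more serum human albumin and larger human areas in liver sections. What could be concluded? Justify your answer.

Model answer: The design uses an outward sign to time rescue from internal damage. Such a rule can mislead when exported to animals that sicken at a different rate. This probably explains its failure in Fah-deficient rats, which survive only about ten days of withdrawal and whose weight does not reliably reflect injury. They require scheduled cycling, with 7 days at 0.2 mg/L and 4 at 5 mg/L.

These hosts, however, are mice, the species for which weight-guided cycling was developed and in which it works. Their decline takes four to eight weeks, leaving time to respond. Nothing has been exported.

The usual interpretation therefore holds. The lot giving more albumin and more human tissue repopulates these mice better, and the rescue procedure needs no alteration.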